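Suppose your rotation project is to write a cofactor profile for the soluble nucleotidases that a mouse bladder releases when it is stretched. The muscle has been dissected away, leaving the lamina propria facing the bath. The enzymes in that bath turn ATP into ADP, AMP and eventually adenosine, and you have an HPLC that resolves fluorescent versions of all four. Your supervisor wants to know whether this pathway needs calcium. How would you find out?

An ADP peak in an ATP reaction is a balance between production and removal. It can grow because ADP is made faster, destroyed more slowly, or both.

In this preparation, it is both. Leave out calcium, add EGTA and keep magnesium, and ATP hydrolysis speeds up while ADP hydrolysis slows. You might expect the AMP peak to warn you, but AMP still forms from ATP at about its usual level. Supply ADP itself, though, and you detect no AMP. So each step needs its own tube. The literature is mixed from one lab to another, which is why you will check these directions yourselves.

Start by collecting in Krebs-bicarbonate with 1.8 millimolar calcium and 1.2 millimolar magnesium, so your treatment cannot alter release. Make three pools, each sufficient for four reactions. One reaction takes 2.9 millilitres, roughly one bladder's bath. Concentrate that to about 80 microlitres on a 10 kilodalton filter.

Next, wash half the portions twice with 2.9 millilitres of calcium-free buffer containing 1.2 millimolar magnesium and 5 millimolar EGTA. Wash the rest the same way in normal buffer, because washing may cost activity. Match both buffers at pH 7.4 and make every portion up to 200 microlitres.

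Now comes the step that matters most. Within each buffer, start one tube with 2 micromolar etheno-ATP and another with 2 micromolar etheno-ADP. Hold them at 37 degrees, and measure every peak at zero, ten and sixty minutes. If the control hardly touches ADP, concentrate the enzymes further before judging that step.

Would slower ADP loss prove a calcium requirement? That is the likely explanation, but EGTA could also act by binding trace metals. So give your supervisor two entries, one for ATP and one for ADP, each stating the buffers compared and the change you measured.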